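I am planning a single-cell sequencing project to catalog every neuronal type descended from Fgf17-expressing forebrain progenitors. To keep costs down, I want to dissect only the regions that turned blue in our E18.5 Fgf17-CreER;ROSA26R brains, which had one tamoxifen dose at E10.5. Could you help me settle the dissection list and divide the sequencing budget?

That list could discard real descendants, because unstained regions may still receive neurons. First test earlier pulses and Cre efficiency, as ROSA26R reveals most adult forebrain neurons with suitable drivers. Next, compare a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross at matching dose, timing, age and section levels. It shows neurons but misses progenitors. Qualitative observations suggest that ROSA26R misses some Fgf17-CreER and Fgf8-CreER neurons even at E18.5. Nobody knows why, and labs' findings differ, so check your own material. Then budget for every region that either reporter labels.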